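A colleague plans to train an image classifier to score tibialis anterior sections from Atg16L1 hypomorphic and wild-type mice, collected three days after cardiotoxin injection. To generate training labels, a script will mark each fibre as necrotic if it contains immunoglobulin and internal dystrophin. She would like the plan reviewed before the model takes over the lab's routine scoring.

Those labels would teach the model to call probable survivors dead. Unlike wild-types, these mutants show widespread immunoglobulin uptake and displaced dystrophin outside the lesion, a pattern seen in images but not quantified. By day 6, that region is immunoglobulin-negative, with sarcolemmal dystrophin again.

Create a separate class for positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate. Then compare the region in day-6 mutants with uninjured mutants. Merge the class into necrosis only if excess small, centrally nucleated fibres, confirmed by embryonic myosin, reveal replacement.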